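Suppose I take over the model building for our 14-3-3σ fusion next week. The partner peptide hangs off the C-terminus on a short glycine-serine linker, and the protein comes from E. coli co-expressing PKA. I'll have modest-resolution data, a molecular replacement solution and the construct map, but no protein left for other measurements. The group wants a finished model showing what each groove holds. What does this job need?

My instinct is to paste in a known phosphopeptide, but that assumes both the residue and its direction. A linker serine, apparently phosphorylated, can sit in a neighbor's pocket with the chain reversed. The evidence is just one low-resolution structure, so the intended motif stays my first hypothesis.

What I need most is the connection to the folded domain. I'll calculate a map without peptide, display symmetry mates, call the conserved C-terminal tryptophan zero and count outward. Each groove gets its own assignment, since some may hold only sulfate.

Across gaps, I can use the limit of 3.8 × n Å between the alpha carbons of the tryptophan and residue n. A distance too long for a linker serine eliminates it. A short distance leaves the motif in play, as the tether could loop.

Wherever the density is weak, I'll refine every candidate forwards and backwards with identical settings and compare omit maps. I'll keep the motif where it traces forwards. With no protein for mass spectrometry, I'll report any unresolved groove as ambiguous.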